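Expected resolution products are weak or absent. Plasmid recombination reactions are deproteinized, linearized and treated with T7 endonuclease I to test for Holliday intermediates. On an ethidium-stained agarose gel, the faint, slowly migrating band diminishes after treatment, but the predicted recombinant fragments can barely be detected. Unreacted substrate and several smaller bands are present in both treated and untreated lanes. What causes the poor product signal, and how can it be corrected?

Most likely there is too little junction. Cleavage splits an already faint band among parental and recombinant fragments, leaving each near ethidium's detection limit. The smaller bands precede nuclease treatment and are probably reaction side products.

1. Maximize the slow band with a recombinase titration and time course.
2. Scale up five- to tenfold, excise that band and recover it without heat or UV, ideally by electroelution. This removes background while limiting loss through branch migration.
3. Digest 50 to 100 ng for 2, 5 and 15 minutes beside an untreated control, since overdigestion destroys the products.
4. Post-stain with SYBR Gold for greater sensitivity.

If the fragments remain faint, use a Southern blot. Recovery of only parental-length DNA suggests biased cleavage or a different site alignment from the one predicted. If your recombinase is a hyperactive TelA mutant, its junctions can be cut mainly into single arms, so also check the purified digest for bands matching the distances from the site to the linear ends.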